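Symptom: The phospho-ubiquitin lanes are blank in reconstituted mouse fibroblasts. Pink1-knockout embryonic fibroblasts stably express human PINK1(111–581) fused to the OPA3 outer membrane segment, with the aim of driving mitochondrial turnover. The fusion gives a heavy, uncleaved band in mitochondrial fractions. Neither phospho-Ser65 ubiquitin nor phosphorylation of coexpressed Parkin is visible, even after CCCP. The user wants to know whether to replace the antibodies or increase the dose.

Likely cause: Suspect the construct first. Anchored PINK1 can accumulate without detectable substrate phosphorylation, probably because it bypasses the TOM import complex. Reports that such fusions recruit Parkin may reflect high expression or feedback amplification, so they do not predict these blots.

Remedy: Replace the anchor with the HSP60 presequence. Keep everything from Ile111 onward, since residues 111–135 form a predicted helix that packs against the C-terminal extension and supports activation.

Express both fusions, wild type and kinase-inactive D384A at controlled levels. Apply vehicle or 10 µM CCCP for three hours. Verify depolarization by OPA1 cleavage and import by basal PINK1 cleavage. Measure mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, normalizing each to a mitochondrial loading control and then to depolarized wild type. If wild type and the HSP60 fusion respond, the reagents work and targeting explains the blank lanes.

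Limits: The evidence covers one anchor in one cell background, and other laboratories report mixed results. Check it in your fibroblasts with this comparison, remembering that a blank blot cannot exclude weak activity.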